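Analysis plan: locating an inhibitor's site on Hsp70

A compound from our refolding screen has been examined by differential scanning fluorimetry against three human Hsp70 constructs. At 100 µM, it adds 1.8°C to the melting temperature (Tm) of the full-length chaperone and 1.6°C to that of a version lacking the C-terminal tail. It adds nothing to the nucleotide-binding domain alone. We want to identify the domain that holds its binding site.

The usual first move is to credit the substrate-binding domain, since the shift requires it. However, its hydrophobic surface can bind many molecules weakly, and a detergent can reproduce this pattern.

All three constructs, at 7.5 µM in matched buffer and DMSO, will therefore be rescanned in replicate with vehicle or 100 µM compound, ADP, or CHAPS. We will subtract vehicle Tm values and compare compound with detergent on each construct. Reports on detergents are mixed and include both increases and decreases, so our own scans must supply the background's direction and magnitude.

Saturation will be tested separately by surface plasmon resonance, halving concentrations from 200 µM where solubility allows, with ADP confirming active protein. A single site should plateau at or below the immobilized signal scaled by the compound-to-protein mass ratio. Calorimetry will check stoichiometry.

We will name a domain only when saturable binding, credible stoichiometry, and the construct results coincide. CHAPS-like shifts without saturation will be described as domain dependent, with no specific site evident in the range tested.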